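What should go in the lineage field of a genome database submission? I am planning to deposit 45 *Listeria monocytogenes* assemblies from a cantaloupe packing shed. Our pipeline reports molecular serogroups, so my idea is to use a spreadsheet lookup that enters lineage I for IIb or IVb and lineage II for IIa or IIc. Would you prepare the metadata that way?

I would derive that field from a core-genome tree, since you will have the assemblies anyway. A IIb call rests on ORF2819, which is not exclusive to lineage I. In apple packinghouses most IIb clones fit your lookup, but sequence type 1512 types as IIb and belongs to lineage III. Your cantaloupe collection may contain similar strains. A second pass through the pipeline cannot catch such a strain, because the marker is correctly detected.

Run core-genome multilocus sequence typing on your 45 assemblies together with reference genomes covering all four lineages. The 1,827-gene scheme is suitable. Calculate the pairwise allele differences, build a neighbor-joining tree, and use the references to name the main branches. Wherever the lookup and the tree disagree, use the tree.

Give the molecular serogroup and marker pattern their own fields, and do not fill an antigenic serotype field from them. Other people will reuse your labels, so submit the lineage shown by each genome's branch, and write "unconfirmed" for any genome you cannot place.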